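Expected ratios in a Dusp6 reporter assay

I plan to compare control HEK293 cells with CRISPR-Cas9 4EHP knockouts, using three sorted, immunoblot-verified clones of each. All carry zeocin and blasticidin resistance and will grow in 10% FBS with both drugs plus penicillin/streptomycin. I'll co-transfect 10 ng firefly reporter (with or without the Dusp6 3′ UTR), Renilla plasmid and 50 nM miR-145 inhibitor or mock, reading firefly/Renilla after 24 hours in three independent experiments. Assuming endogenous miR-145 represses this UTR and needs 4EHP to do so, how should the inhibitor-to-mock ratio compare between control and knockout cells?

Let's follow the firefly signal from plasmid to ratio. Uptake varies between wells, but Renilla enters alongside it, so we divide most of that out. The plasmid makes mRNA, which can be translated, silenced or degraded. In control cells, miR-145 and 4EHP hold back part of the Dusp6 UTR message, and the inhibitor releases it. In knockouts, by our assumption, that part is already free.

Could we lose the effect here by swamping miR-145 with reporter? We would need enough transcript to saturate the repression machinery, and 10 ng is a modest dose. Meanwhile, 50 nM inhibitor is a normal effective dose, and most luciferase accumulates after it arrives.

Next, the message becomes enzyme, where unnoticed mycoplasma could alter translation. Penicillin/streptomycin would not exclude it. However, general effects largely cancel against Renilla, and again when we divide inhibitor by mock within each clone. To mislead us, infection would have to track genotype across six clones and selectively change this UTR's response to the inhibitor. That is unlikely, so routine testing is enough.

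Finally, enzyme becomes light. Any nonspecific inhibitor effect that survives Renilla normalisation should also appear with the reporter lacking the UTR, so we can correct for it.

We therefore expect a higher inhibitor-to-mock ratio in controls: above one, perhaps roughly 1.3–2, against about one in knockouts. Without the UTR, both should be near one. Mock-treated knockouts should also show higher relative UTR reporter activity, because miR-145 repression is already lost.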